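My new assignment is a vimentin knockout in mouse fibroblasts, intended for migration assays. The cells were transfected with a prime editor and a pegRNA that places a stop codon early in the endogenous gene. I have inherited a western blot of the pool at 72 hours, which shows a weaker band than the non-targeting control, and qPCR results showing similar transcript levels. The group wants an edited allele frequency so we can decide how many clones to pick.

Reading allele frequency off band intensity is customary, but it could leave me picking too few clones. On reporters, a targeted nickase can reduce protein without editing or lowering mRNA. Endogenous genes might behave similarly, though that is less certain, so I should check.

I'll rerun both groups alongside the same pegRNA with H840A nickase lacking reverse transcriptase, harvesting protein and DNA at 72 hours. Whatever that lane loses against the non-targeting lane is background. My frequency will be exact edits over all aligned amplicon reads, and I'll confirm the knockout in sequence-verified homozygous clones.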